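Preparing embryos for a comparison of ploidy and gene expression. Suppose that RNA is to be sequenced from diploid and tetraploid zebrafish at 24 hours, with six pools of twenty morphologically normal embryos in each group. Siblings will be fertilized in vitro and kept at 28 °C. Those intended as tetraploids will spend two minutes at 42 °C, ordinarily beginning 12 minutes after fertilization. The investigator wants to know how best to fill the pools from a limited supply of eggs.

Tolerance of this shock peaks briefly at 18 minutes after fertilization. Of the tetraploids selected for stalling and then dividing regularly, a larger fraction look normal at 24 hours than with slightly earlier or later starts. Filling pools, however, depends on yield per egg, for which an improvement remains unproven. Divide several clutches equally between 12 and 18 minutes, confirm ploidy with chromosome spreads, and count normal tetraploids against all eggs heated. Prepare the sequencing pools at 18 minutes if that yield is higher, and at 12 if it is not.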